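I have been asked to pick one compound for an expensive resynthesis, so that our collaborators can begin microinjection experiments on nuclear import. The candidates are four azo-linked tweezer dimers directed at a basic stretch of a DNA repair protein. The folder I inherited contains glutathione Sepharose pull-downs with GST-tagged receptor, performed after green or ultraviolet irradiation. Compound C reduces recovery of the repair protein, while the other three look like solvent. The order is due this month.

I cannot justify C yet. The others could be good inhibitors that adsorb to Sepharose. The precedent is narrow, so I'll check empty beads for colour and compound-dependent protein retention. My choice will rest on anisotropy titrations. I'll give 50 nM labelled motif peptide a head start with 20 µM of each isomer, because late addition may not dislodge bound receptor. Then I'll raise receptor concentration without diluting either, fit apparent KD, and nominate the largest repeatable fold increase over solvent. Activity in cells will still need its own test.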